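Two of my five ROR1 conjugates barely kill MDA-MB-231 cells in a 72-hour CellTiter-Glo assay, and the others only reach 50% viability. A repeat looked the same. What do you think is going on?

My best bet is that too little payload is getting in. ROR1 is usually expressed at modest levels, so differences in epitope, affinity and internalization could separate your partial killers from the inactive pair. Next comes assay length: with tubulin or topoisomerase payloads, 72 hours often leaves arrested cells that still contain plenty of ATP, giving a plateau near 50%. Third, the weakest two may have low drug loading or have lost binding during conjugation.

To separate these, run all five alongside free payload (a permeable form) and a matched nonbinding ADC, titrating down from 100 nM. Read at three and six days, seeding around 1,000 cells per well in 96-well plates so controls stay subconfluent. Add a day-zero plate to distinguish arrest from death, and compare each conjugate with its parent antibody by flow.

If killing deepens by day six, simply use the longer assay. If free payload also stalls, the limit is the cells' response, so change the line or payload. If only free payload kills well, delivery is the problem, and I'd retest the conjugates on JeKo-1 or a ROR1 transfectant. Remake any with reduced binding or low loading.

Killing matched by the nonbinding ADC isn't evidence of targeting. If only the transfectant responds, you probably need a more potent payload or a better internalizing antibody. If you're heading into solid tumors, though, don't drop a moderate-affinity conjugate that binds specifically and internalizes on poor killing alone, since better penetration and slower clearance can compensate in vivo. That may not hold for an antigen as sparse as ROR1, so check in a reduced-dose xenograft followed through regrowth.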